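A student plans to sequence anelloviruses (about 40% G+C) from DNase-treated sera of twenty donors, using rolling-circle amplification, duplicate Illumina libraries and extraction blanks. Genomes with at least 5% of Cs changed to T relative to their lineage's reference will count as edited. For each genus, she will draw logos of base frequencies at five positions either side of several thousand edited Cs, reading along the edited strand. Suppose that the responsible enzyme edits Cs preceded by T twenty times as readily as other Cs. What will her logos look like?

Each logo will show an invariant C at the centre and a dominant T immediately 5′ of it, at position −1, making up roughly 90% of the bases there. The other nine flanking positions will be close to background composition.

At 40% G+C, about 30% of Cs should be preceded by T. Weighting these twentyfold gives 0.3 × 20 = 6, against 0.7 for all other Cs, so the share of edited Cs following a T is 6/6.7, or about 90%. The remainder will be roughly 4% A and 3% each of C and G. On an information scale, that gives a stack of about 1.3 to 1.4 bits, beside 2 bits for the central C.

Raw frequency logos also reflect whichever bases commonly neighbour C in the genome, so could composition account for the pattern? It is far too weak here. A background of about 30% each of A and T and 20% each of G and C gives only around 0.03 bits. Even if T preceded just 20% of Cs in one genus and 40% in another, its share at edited sites would be about 83% and 93%. With several thousand sites, sampling noise is under a percentage point.

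Every genus will therefore show a clear 5′-TC motif with nearly featureless flanks.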